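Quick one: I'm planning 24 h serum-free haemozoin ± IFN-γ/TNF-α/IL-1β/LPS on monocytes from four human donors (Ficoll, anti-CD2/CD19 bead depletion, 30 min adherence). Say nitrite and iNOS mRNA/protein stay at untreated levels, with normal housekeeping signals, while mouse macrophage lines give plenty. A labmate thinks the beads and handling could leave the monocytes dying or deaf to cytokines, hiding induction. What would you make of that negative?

Let's put the two comparisons on the board. Treated and untreated monocytes share the same isolation, but handling damage wouldn't cancel between them, because two deaf populations would both read zero. The mouse lines skip the isolation altogether, so they show that the assays work without showing that our monocytes are listening.

How bad would the damage have to be? It would need to abolish the response to several stimuli, through different receptors, in all four donors. Our beads target T and B cells and leave the monocytes essentially untouched, and 30 minutes of adherence is mild and, if anything, activating. We may lose some cells over 24 hours without serum, but LPS and inflammatory cytokines tend to promote monocyte survival, and normal housekeeping signals from comparable cell inputs argue against wholesale death. Serum-free medium weakens LPS sensing, but IFN-γ, TNF-α and IL-1β don't need serum. Partial blunting should still leave an mRNA rise if the gene is readily inducible.

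What else differs from the mouse control? We need primers and an antibody that recognise human iNOS, and the cytokines must suit the species, especially IFN-γ. Those are easily confirmed, and nitrite chemistry is the same for both. The big remaining difference is biological. Mouse macrophages induce iNOS readily, whereas the human gene is regulated differently and is notoriously hard to switch on in cultured blood monocytes. We would expect this pattern from perfectly healthy cells.

So we'd read it as a real negative: under these conditions, haemozoin, with or without the stimuli, does not detectably induce iNOS in human monocytes. Bead damage is an unlikely explanation. Measuring IL-6 or CXCL10 in the same supernatants would answer your labmate cheaply, but the reading doesn't hinge on it. We just wouldn't extend the claim to tissue macrophages in patients.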